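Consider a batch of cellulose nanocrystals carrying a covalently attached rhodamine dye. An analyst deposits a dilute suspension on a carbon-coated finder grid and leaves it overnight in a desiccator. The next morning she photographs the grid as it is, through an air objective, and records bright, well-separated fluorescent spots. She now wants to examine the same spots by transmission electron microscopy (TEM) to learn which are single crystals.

Two images can be matched particle by particle only if the particles stay put between exposures. When fluorescence is recorded wet, subsequent drying can shift and clump nanocrystals, and depositing them in about 1% gelatin holds them in place. This grid, however, dried before its first image, and its dye remains bright. Any rearrangement is already over, so gelatin is unnecessary. The analyst should note the grid landmarks, transfer directly to TEM without rewetting, confirm each location from its neighbors, and count the crystals under each spot.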